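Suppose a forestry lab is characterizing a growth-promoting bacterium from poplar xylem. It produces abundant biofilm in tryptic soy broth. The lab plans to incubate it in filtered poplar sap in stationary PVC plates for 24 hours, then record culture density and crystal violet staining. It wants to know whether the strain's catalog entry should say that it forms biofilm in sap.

**1. Would faint staining show that the strain cannot form biofilm in sap?**

It would not. Xylem bacteria that do well in rich medium can deposit little on bare PVC or glass in sap. Density readings help assess growth, but cannot reveal whether the surface is a limit.

**2. What should follow a faint result?**

Compare untreated glass with glass carrying carboxymethyl cellulose–dopamine. Apply the conjugate overnight at 37°C, at 20 mg/mL in water with 20 µL of 1 M NaOH per mL, and rinse three times. Incubate both surfaces in sap for 24 hours at 28°C, starting at OD600 0.1. Stain, measure at least ten fields each, and subtract cell-free blanks, since dye bound to the coating would exaggerate any gain.

**3. Why not just coat the PVC plates and drop the comparison?**

The roughly sixfold gain is known for one Ralstonia strain in tomato sap on glass. It isn't established for PVC, poplar sap or this bacterium. The lab should base its entry on coated glass if net coverage increases, and otherwise examine nutrients, time and flow.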